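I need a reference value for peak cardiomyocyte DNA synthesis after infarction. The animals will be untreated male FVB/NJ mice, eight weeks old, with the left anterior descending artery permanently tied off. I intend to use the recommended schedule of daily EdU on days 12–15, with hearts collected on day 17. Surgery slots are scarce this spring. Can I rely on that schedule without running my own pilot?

A quick answer from first-week injections would understate the peak about tenfold or more, and might suggest there was no response. My schedule avoids that. EdU marks only DNA made shortly after each dose, and in this model cardiomyocyte labeling peaks around days 12–15.

What would oblige me to run a pilot? I would need to compare early and late windows if I changed strain or age, used females, reperfused the artery or added a treatment. None of that applies, so the known timing covers my animals.

I should be ready for small numbers. Four doses at the peak label only about 0.5% of cardiomyocyte nuclei in the border zone and 2% in the infarct zone. I'll count those zones separately, using a Tnnt2 intronic RNAscope probe to tell cardiomyocyte nuclei from interstitial ones. The value will describe peak DNA synthesis, without implying division or a cumulative total.

I'll skip the timing pilot, give 200 µg intraperitoneally once daily on days 12–15, and harvest on day 17.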